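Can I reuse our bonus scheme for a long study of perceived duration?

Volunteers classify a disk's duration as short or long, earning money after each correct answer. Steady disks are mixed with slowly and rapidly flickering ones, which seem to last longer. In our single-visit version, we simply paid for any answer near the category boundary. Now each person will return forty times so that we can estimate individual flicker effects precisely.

That scheme may do for a few hundred trials, but forty visits give people time to learn from it. Outside your free zone, most flicker errors will be "long" answers. Volunteers will profit from saying "long" less often during flicker, and your effect will dwindle even if their experience never changes.

Let the paid boundary track each person's perception instead. With x as duration minus the trained boundary, fit Pr(long) = λ + (1 − 2λ)Φ((x − P_c − D)/S_c) across all disk types. Φ denotes the cumulative normal, λ lapses, S_c timing noise, and D an overall response preference. P_c is the perceptual offset, held at zero for steady disks.

Draw initial priors from your single-visit data, then from the person's own visits, and revise the posterior after every answer. Pay for "long" when x is above the mean estimate of P_c and for "short" when below. Leave D out so that favoring a button still costs money.

This assumes that steady disks are perceived without bias and that response preference is shared. Start on the first visit, since compensation already learned would look like perception. The approach is only lightly tested, so watch for offsets trending toward zero, though stability alone won't prove accuracy.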